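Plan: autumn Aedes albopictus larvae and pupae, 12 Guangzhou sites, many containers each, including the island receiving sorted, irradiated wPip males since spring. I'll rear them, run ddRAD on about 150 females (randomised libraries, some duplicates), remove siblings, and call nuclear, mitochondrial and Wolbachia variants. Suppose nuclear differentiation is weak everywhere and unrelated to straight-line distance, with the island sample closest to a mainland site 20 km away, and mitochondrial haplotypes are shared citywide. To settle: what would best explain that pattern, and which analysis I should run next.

Because the island receives releases, I'd first ask whether its sample is really wild. Released males pass on neither mitochondria nor Wolbachia, and their matings with wild females yield essentially no larvae. Contamination therefore needs females that both escaped sorting and stayed fertile, although females are readily sterilised by irradiation. Their descendants would then have to form a sizeable part of a collection from many containers. That is unlikely, and you can check it directly, since maternal descendants would carry wPip alongside the native wAlbA and wAlbB. Use a specific PCR if ddRAD coverage is thin.

Weak differentiation can also reflect large populations with recent shared ancestry, even with little current movement. That is plausible here, and shared mitochondrial haplotypes can't distinguish it from migration, especially as Wolbachia sweeps reduce mitochondrial diversity. It also means the island's closest match may be only marginally closer than the others, so bootstrap that ranking before naming a source. Suppression could raise the island's proportion of immigrants, but wouldn't explain the citywide pattern.

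The likeliest explanation is a large, well-connected population mixed by human transport. These mosquitoes usually fly only hundreds of metres, whereas adults in vehicles and eggs in containers can easily travel 20 km, making straight-line distance a poor predictor.

Next, I'd model nuclear genetic distance against road and transport-network distance, including ferry links, and compare it with straight-line and no-distance models, using mixed models that account for pairs sharing sites (MLPE). Run it with and without the island. A better transport fit would support human-assisted movement, while no fit would leave shared ancestry open.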